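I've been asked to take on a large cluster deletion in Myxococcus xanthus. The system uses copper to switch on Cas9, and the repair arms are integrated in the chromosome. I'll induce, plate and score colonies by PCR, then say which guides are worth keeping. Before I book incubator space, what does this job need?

Each score I write down will reflect the guide, the copper schedule and how many colonies I pick. With two days at 25 µM, a good guide should give about a tenth deletions. A blank is harder to read, because some guides that fail there work after a short burst well above the concentration that stops growth. The basis for that is narrow, just a couple of guides at the myxovirescin cluster, so I need my own controls.

For each blank guide, I'll divide a copper-free preculture into an untreated flask, a 48-hour flask at 25 µM and a 4-hour flask at 200 µM. All go onto agar without copper, with viable counts. I can't predict the losses at the high dose, so I'll plate plenty.

Rescue would mean only about 1–2% positives. That calls for roughly 300 PCRs per flask, and a second run to check that a few hits weren't luck.

If the plates are nearly bare, I'll ease the dose or time. Otherwise I'll keep guides the burst rescues and retire those still blank.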